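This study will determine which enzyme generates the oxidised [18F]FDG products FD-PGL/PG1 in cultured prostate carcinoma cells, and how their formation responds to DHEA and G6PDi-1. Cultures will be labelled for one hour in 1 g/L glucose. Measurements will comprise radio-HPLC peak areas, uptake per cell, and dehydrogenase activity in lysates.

Enzyme assignment will require reduced FD-PGL/PG1 after separate, immunoblot-verified knockdown of G6PD or H6PD in intact cells. Amounts will equal the share of total peak area multiplied by uptake per cell. Drug responses will not determine assignment, because both inhibitors can elevate product and uptake where G6PD knockdown lowers the product and H6PD knockdown barely does. Each inhibitor will be assayed with FDG-6-phosphate as well as glucose-6-phosphate, which alone cannot predict the direction. An increase will not count as failed inhibition. Because published findings conflict, each direction will be verified in this line.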